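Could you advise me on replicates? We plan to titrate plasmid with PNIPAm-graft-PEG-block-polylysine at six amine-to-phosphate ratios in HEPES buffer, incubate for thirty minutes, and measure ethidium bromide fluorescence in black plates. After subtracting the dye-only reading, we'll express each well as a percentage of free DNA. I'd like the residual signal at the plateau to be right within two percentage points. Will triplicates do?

Before counting wells, notice that the substance you're testing shares a solution with your indicator, yet is missing from your background measurement. Anything that alters how a signal is generated can pass for a change in the thing being measured. Anti-androgen drugs, for example, can make prostate cancer cultures look more populous in a resazurin viability assay, apparently because each cell converts more dye.

Your polymer is supposed to lower fluorescence by keeping ethidium out of DNA. If it also dims the dye directly, you'll subtract too much background and overstate exclusion. Every replicate will carry the same error.

These copolymers can in fact quench ethidium by about 25% with no DNA present, although that figure is preliminary. A polyplex that reads the same as dye alone can therefore still contain substantial accessible DNA, enough to exceed your two-point tolerance.

Start with triplicates, and spend the extra wells on polymer-plus-dye blanks at all six concentrations, with the same buffer and incubation. Calculate 100 × (sample − matched blank)/(free DNA − dye alone), and let the scatter of those corrected values decide whether you need more replicates.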